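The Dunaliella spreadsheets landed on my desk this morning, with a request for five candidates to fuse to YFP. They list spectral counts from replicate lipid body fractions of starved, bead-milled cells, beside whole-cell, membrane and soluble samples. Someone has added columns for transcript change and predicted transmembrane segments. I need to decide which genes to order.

I should order the most abundant reproducible proteins, apart from obvious contaminants, even if some are unenriched. My score will be count divided by length, normalized within each sample and averaged. After rough disruption, authentic coat proteins can look no more concentrated in droplets than in any control, so ratio filters can lose them. I won't derive a cutoff from the major coat protein or reject the batch over its ratio, provided it is abundant and droplets stain intact. The transcript and transmembrane columns won't overrule my score. Since this rule is lightly tested, lipid costaining must confirm each pick.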